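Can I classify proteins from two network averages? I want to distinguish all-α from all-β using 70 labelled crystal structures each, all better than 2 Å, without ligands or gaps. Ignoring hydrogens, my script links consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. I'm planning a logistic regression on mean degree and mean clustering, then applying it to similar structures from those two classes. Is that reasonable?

Yes, you can run it as described. These two averages fail to separate the classes when the network consists of Cα contacts at the usual 7.0–8.5 Å, and also when it includes every heavy-atom contact within 5.0 Å. Your script links only chemically interacting residues, with hydrogen bonds limited to 3.8 Å. That construction keeps all-α and all-β proteins apart, so your distances can stay as they are.

Here is the whole calculation.

1. Run the script on every structure to get an undirected graph with one node per residue. A pair that meets several of your conditions, such as consecutive residues that also form a hydrogen bond, still gets just one link.
2. Count the residues, N, and the links, E. The mean degree is k = 2E/N, since each link contributes to the degree of two residues.
3. For each residue, count its neighbours, d, and the links joining those neighbours to each other, t. Its clustering is 2t/[d(d−1)], conventionally taken as zero if it has fewer than two neighbours. Average these values over the protein to get C.
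4. Make a table with one row per protein, holding k, C and the known class. Fit your logistic regression with both predictors. Roughly 50–80 proteins per class is workable, so your 70 will do.
5. Process the unlabelled structures with the identical script and put their k and C into the fitted model. With all-α coded as 1, assign all-α when the predicted probability exceeds 0.5, and all-β otherwise.

For crystal structures of this quality, expect about nine correct calls in ten or more, perhaps somewhat fewer for families unlike those you trained on. For a figure, plot C against k and draw the line where the probability is 0.5. Then report your linking rules alongside the coefficients, and use the model to label the rest of your set.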